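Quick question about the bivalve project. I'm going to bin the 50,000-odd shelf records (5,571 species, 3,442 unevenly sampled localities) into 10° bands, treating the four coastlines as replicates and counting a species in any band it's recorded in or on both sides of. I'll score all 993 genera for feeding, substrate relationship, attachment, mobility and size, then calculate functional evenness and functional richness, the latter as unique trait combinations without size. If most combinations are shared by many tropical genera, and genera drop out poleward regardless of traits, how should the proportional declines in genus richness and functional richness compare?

I start with what it takes to lose a trait combination. Genus richness falls every time a genus drops out, but a combination disappears only when its last genus goes. If each genus persists with probability p regardless of traits, a combination held by n genera persists with probability 1 − (1 − p)^n. As a rough illustration, if a fifth of genera remain, a combination with ten genera survives about 89% of the time, and one with twenty about 99%. Only combinations with a single genus disappear as fast as genera do.

I do wonder whether filling range gaps puts animals where they cannot live. A bivalve recorded both north and south of a band on the same coastline usually tolerates the temperatures between, and a 10° band offers roughly 1,100 km of latitude in which its larvae can find suitable bottom. Some species really have disjunct ranges, but with about nine records per species, many gaps will simply be missed collections. Filling also never extends a range beyond its recorded limits. A wrongly added genus will usually join a combination already present, so this could modestly change the slopes but is very unlikely to reverse their order.

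Uneven sampling could exaggerate the decline in poorly collected polar bands, where filling helps least. Yet missing a genus is buffered in the same way as losing one. To erase the contrast, collectors would have to miss whole, well-populated ways of life on a large scale, and I see no reason to assume that.

I therefore expect genus richness to fall proportionally much more than functional richness along each coastline. Functional richness should stay fairly flat at first, losing its rare combinations, and fall faster only where few genera remain. That follows from redundancy alone and needs no trait-based filtering. Randomly thinning each coastline's tropical genera to each band's richness will give the expected curve.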